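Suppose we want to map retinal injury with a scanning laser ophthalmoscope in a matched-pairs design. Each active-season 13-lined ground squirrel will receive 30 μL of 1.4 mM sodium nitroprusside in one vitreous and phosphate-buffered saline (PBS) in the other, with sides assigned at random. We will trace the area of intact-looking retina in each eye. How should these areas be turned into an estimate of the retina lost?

Subtract each eye's final area from its own baseline, count both eyes as outcomes, and add separate PBS-only animals.

To see why, let both eyes start with intact area A. The treated eye loses T and its fellow loses F, so their difference is (A − F) − (A − T) = T − F. This equals T only when F is zero. At this dose, however, about half of PBS-injected fellow eyes are damaged, by an undetermined route. F can even equal T, erasing the difference. Baseline subtraction gives A − (A − T) = T regardless of F, so use that estimate.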